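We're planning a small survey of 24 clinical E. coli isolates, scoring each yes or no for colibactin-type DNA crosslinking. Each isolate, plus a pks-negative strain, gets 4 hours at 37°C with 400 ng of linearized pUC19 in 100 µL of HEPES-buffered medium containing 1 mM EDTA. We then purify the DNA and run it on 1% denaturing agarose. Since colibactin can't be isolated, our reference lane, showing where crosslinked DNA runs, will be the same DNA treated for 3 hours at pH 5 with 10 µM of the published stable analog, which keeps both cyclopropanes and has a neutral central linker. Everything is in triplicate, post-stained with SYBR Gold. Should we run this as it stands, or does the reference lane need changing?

Let's start with what we need that lane to do. It shows where linear pUC19 runs when its two strands are tied together. Under denaturing conditions, untreated DNA separates into single strands, while a molecule with an interstrand crosslink keeps both and runs more slowly.

Could the analog fail to make that species? Crosslinking depends on the two cyclopropanes, each alkylating one strand, and both are retained. The neutral linker might change its affinity or sequence preference relative to natural colibactin, which would matter if we were mapping sites or comparing potency. But we're scoring yes or no, and a plasmid of about 2.7 kb offers many possible sites. The shift comes from holding two long strands together, so the linker's charge and the exact position of the crosslink should make little difference on 1% agarose.

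What about treating the reference at pH 5 when the bacteria sit in HEPES? Mild acid favours this alkylation chemistry, and the conditions needn't match because we aren't using the reference to calibrate rates. Acid can also depurinate DNA, but three hours at pH 5 should cause little of that in a plasmid this short. Strand breaks at alkylated sites could weaken the band, though the intact crosslinked molecules would still run in the same place.

Finally, could we misread the comparison? The pks-negative strain shows us where uncrosslinked DNA runs after bacterial exposure and purification, and would reveal incomplete denaturation. EDTA limits nuclease damage, SYBR Gold detects both single and double strands, and staining afterwards means the dye cannot alter migration.

None of these concerns undermines the analog as a position marker, and we can be quite confident in it for that job. We should run the survey as it stands.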